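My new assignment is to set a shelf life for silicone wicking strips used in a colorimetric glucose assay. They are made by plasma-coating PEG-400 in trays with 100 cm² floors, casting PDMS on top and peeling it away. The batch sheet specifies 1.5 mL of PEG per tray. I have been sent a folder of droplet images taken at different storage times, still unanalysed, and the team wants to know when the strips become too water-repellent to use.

A contact angle tracks coating age only if the coating reached the silicone in the first place. That takes PEG about 20–30 μm deep. Our recipe gives 150 μm, well past the roughly 50 μm where skins fail, probably because their wrinkles hang clear of the floor. I could end up fitting an ageing curve to bare PDMS.

I will read the earliest images first. Angles near 115° would point to failed transfer and mean remaking the strips.

For that, I will activate a tray with Ar/O2, weigh it, add 10 g of PEG and drain it inverted at 35° under vacuum, trying 60 minutes first. Reweighing gives micrometres as 10,000 × grams/(1.123 × 100), so I will adjust the time to retain 0.22–0.34 g. Our trays are untested, so I need a closed matte skin after plasma and fresh, rinsed strips at 0–20°.

Then the storage clock can start. I expect at least a week of strong wetting and a drift toward 50–70° over months, but our own wicking checks must set the expiry date.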